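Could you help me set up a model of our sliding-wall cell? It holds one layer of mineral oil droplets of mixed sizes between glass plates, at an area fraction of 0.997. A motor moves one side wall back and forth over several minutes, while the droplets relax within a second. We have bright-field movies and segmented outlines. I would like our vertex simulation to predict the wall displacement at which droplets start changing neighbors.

First, measure how long contacts are when they begin to collapse rapidly, and base your swap cutoff on that. The usual rule waits for the two water-filled junctions to touch. However, even slowly sheared, non-adhesive droplets can abruptly lose a contact whose flat part is still about one junction width long. Waiting would overestimate your wall displacement.

Track flat length, junction width and junction center separation through many swaps, repeating at different camera and wall speeds. Measure the area fraction φ at the droplet equators in every movie.

Write the center separation cutoff as ℓ = α√((1−φ)/ρ), where ρ is droplets per area. Begin near α = 4.4, roughly double the classical 2.0. That value is model dependent and rests on one emulsion system, so run several cutoffs quasistatically with your size distribution and strain amplitude. Keep the one that reproduces your measured droplet elongation at yield, and compare it with the tracked contacts.

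Your starting ℓ√ρ is 0.24. Above about 0.3 these simulations become unreliable, so use direct imaging for samples below roughly φ = 0.995.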